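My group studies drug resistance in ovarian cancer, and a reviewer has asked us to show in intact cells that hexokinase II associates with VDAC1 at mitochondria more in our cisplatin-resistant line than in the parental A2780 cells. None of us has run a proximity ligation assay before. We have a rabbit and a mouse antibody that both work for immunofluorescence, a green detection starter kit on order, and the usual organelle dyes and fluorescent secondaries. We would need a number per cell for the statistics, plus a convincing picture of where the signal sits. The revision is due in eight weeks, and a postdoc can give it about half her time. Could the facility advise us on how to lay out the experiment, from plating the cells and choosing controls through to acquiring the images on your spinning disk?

Yes, and eight weeks is enough. I'd use green PLA with DAPI, adding MitoTracker Deep Red on separate coverslips for the picture. Allow two weeks for a pilot, four for three independent repeats and two for analysis.

1. Plate both lines on poly-L-lysine-coated #1.5 coverslips, in parallel counting and localization sets, aiming for 50 to 60% confluence, with matched time off cisplatin.
2. Load only the localization set with 100 nM MitoTracker for 30 minutes. MitoTracker Red CM-H2XRos at 500 nM can lower PLA counts. Deep Red may not, but count without it unless stained and unstained pilot counts agree in both lines. Fix both sets in 4% PFA for 15 minutes and permeabilize in 0.2% Triton for 10. Avoid MitoTracker Green, which overlaps the PLA and fixes poorly.
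3. Start with your immunofluorescence dilutions overnight, then follow the kit without letting coverslips dry. Titrate down if dots merge.
4. For both lines, include each primary paired with matched IgG, plus a no-primary control, all dye-free. Add HK2 knockdown once for specificity, and order the siRNA now.
5. Acquire whole-cell stacks at 60x or 100x with 0.3 µm steps and identical, unsaturated settings, choosing fields without viewing the PLA channel.
6. Count dots in 3D in at least 50 dye-free cells per condition per repeat, and run statistics on the repeat means. Show single-plane overlays from the localization set, since projections exaggerate overlap.

Blot for both proteins too, because more HK2 alone could raise counts. MitoTracker uptake depends on membrane potential, which may differ between your lines, so to normalize to mitochondrial volume, use a directly conjugated TOMM20 antibody on parallel coverslips instead.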